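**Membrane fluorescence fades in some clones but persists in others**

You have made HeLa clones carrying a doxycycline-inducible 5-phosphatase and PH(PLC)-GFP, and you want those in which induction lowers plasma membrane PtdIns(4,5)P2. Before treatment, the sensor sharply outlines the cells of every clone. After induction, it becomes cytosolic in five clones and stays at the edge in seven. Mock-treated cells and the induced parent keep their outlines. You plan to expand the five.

**Diagnosis.** The five clones are behaving as expected, and imaging is a suitable way to select them.

This sensor can mislead when you screen for a rise in PtdIns(4,5)P2 in Arabidopsis roots. There it can start in the cytosol and remain there despite a large, kinase-driven increase, so every line needs a direct lipid measurement. In your cells, it is already bound to the membrane before treatment. It therefore sees the pool you intend to remove, and its release is the standard readout of depletion.

**Action.** Image induced and mock-treated cells with identical settings, choosing healthy cells of similar sensor brightness. Subtract background, divide plasma membrane intensity by cytosolic intensity, and average the ratios for each culture. Divide the induced mean by the mock mean, and repeat on independent days. Expand the clones whose ratio falls reproducibly further than the parent's.

For the seven that keep their outlines, check phosphatase expression if you want to recover any. You do not need radiolabeling to make this selection.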